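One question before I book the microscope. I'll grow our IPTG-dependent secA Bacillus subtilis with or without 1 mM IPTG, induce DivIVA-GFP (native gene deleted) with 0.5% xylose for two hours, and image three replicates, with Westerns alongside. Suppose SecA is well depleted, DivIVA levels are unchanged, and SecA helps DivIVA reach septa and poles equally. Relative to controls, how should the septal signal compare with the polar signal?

I picture a cell growing without IPTG. Its SecA is diluted, export falters and growth slows. Then xylose arrives, and it spends two hours making DivIVA-GFP, which collects on the concave membrane at septa and poles.

My first worry is history. Poles are former septa, so they could retain DivIVA deposited while SecA was plentiful, making them look less dependent on it. That would require a substantial pool made before depletion. Here the native gene is gone and the fusion is induced late, so provided depletion is established by then, both sites are loaded under the same shortage. Leaky expression should contribute little beside two hours of induction.

I also wonder whether the cell still has septa to label. SecA depletion can disturb division, and cells lacking DivIVA before induction will already be elongated, although the controls share that history. Fewer septa would lower the total septal fluorescence per cell, but needn't change the intensity at each remaining septum. A membrane stain lets me find those independently of GFP, including the dim ones, and prompt imaging keeps the cells close to their state in culture.

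Could the tag itself create a need for SecA? GFP can compromise DivIVA function, which matters when extending the result to the untagged protein. But the same fusion is present in both cultures and at both sites. To alter this comparison, it would have to impair one destination selectively during depletion, and I see no particular reason to expect that.

I therefore expect septal and polar signals to fall by about the same fraction relative to their respective plus-IPTG controls, with more diffuse cytoplasmic fluorescence because total DivIVA is unchanged. Septa may remain brighter in absolute terms, but the background-subtracted septal-to-polar ratio should stay roughly the same. I would book the microscope.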